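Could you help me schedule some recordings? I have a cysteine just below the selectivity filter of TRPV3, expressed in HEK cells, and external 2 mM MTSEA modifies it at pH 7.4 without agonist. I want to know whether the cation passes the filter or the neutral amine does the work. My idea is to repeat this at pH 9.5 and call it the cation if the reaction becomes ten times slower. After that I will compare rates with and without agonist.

Add a low concentration at both pH values, because your criterion could reject the cation even if it does all the work. At 2 mM, modification may be near its maximum speed, apparently because bound reagent waits for a slow movement that exposes the cysteine. Losing nine tenths of the active form may then only halve the rate, and extra thiolate at alkaline pH need not raise it.

1. Record with 2 and 0.1 mM MTSEA at pH 7.4 and 9.5. For the alkaline 2 mM run, provisionally double your present time constant and allow four to five times that in cumulative exposure. Extend any run that has not plateaued, especially the dilute ones.

2. Interleave reagent and reagent-free sweeps to correct for rundown. Read inhibition after washout to exclude reversible block, and put cysteine in the intracellular solution to scavenge MTSEA that crosses the membrane.

3. Measure each final solution's pH and calculate the charged fraction as 1/(1 + 10^(pH − 8.5)). The remainder is neutral. Multiply each fraction by total MTSEA to obtain its concentration, C.

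4. Plot τ against 1/C for each form and fit τ = τmin(1 + K/C). Do not force the line through zero. Its intercept is the shortest attainable time constant, and slope divided by intercept is K, the concentration giving half the maximal rate.

5. Favor the form that puts all four conditions on one rising line. Confirm their order too, since the most dilute point can dominate the fit. If neither works, examine cysteine ionization, reagent hydrolysis and pH-dependent gating.

6. For the agonist comparison, dilute until both rates respond to concentration and check that their ratio holds. Only then compare it with the change in open probability.

The evidence for this saturation comes from a single site and does not prove the mechanism. If your own intercept is negligible, use ordinary proportional scaling.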